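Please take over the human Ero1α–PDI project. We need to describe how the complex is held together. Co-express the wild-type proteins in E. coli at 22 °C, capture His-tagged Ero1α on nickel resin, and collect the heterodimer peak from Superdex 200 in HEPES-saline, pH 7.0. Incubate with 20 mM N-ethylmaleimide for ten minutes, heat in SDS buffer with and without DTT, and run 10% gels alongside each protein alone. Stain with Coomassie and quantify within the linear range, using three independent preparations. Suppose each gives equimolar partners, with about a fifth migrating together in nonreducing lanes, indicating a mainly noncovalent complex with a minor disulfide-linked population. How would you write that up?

The gel shows what remains linked after heating in SDS, so we need to ask whether that matches what was linked in the column peak. Unequal Coomassie binding could shift the proportions somewhat, but with individual protein lanes and linear-range quantification it is unlikely to turn a majority into a fifth. Excess free Ero1α from the nickel step is also an unlikely explanation, since we collected the heterodimer and found equimolar partners.

The harder question is whether N-ethylmaleimide froze the chemistry. Although 20 mM is ample for exposed thiols, we are treating a folded complex for ten minutes at pH 7.0. In a mixed disulfide, the first cysteine of PDI's CGHC motif bonds to Ero1α, while the second can attack that bond and release the partner. This resolving cysteine tends to be buried and protonated, and the interface may shield it further. If it escapes alkylation, it can react as the complex unfolds, and attack from three residues away can outrun reagent in solution. Unblocked Ero1α thiols could also promote exchange.

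A largely covalent complex could then run as mostly separate, equimolar proteins, just as a noncovalent one would. Three preparations would reproduce the same loss, and the DTT lanes show only that the surviving band is reducible. Noncovalent binding is plausible, since Ero1α docks onto PDI's b′ domain, but docking can coexist with a disulfide.

I would write that the proteins copurify as a 1:1 complex, of which about a fifth remains disulfide-linked after native alkylation and SDS heating, and that this may substantially underestimate the covalent fraction. Before calling it mainly noncovalent, we should acid-quench fresh peak material and unfold it at low pH, where exchange is suppressed, then alkylate in denaturant and repeat the gel. If the fraction stays near a fifth, the original reading is much safer. I am fairly sure the ambiguity is real, though unsure which form predominates.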